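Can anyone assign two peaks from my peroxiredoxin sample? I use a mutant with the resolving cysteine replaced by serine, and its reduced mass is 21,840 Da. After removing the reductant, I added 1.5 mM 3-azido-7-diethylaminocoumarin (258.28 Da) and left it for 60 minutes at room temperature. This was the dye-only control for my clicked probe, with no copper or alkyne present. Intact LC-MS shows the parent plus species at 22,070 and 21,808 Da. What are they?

Best answer: Peaks like these arise when the peroxidatic thiol attacks the azide itself, which requires no click reagents. Nitrogen departs, leaving the coumarin attached as a sulfenamide. Searching for the whole dye mass therefore finds nothing.

The predicted shift is 258.28 − 28.01 = +230.27 Da, which matches 22,070 Da. Your 21,808 Da species fits sulfur loss at −32.06 Da. Dehydroalanine, at −34.08 Da, would sit near 21,806 Da, so check your calibration. The origin of the sulfur loss is unsettled, but the adduct may break down in the gas phase.

To confirm the assignments, run protein with vehicle alone, and treat another portion with azide after blocking its thiol. Both shifts should be absent. Then soften the ion source. If signal moves from 21,808 to 22,070 Da, the adduct peak alone probably underestimates the reaction. Evidence is too thin to predict proportions, so measure a time course at your concentration.

Finally, switch your dye-only control to the corresponding aminocoumarin, since your finished triazole probe has no azide.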